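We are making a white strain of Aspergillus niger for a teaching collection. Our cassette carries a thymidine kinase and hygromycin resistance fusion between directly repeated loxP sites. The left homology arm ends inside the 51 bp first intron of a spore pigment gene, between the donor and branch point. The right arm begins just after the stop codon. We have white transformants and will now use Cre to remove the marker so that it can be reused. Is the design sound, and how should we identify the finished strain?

The answer follows from what remains on the chromosome at each stage.

Integration replaces everything between the homology arms with the cassette. Cre then removes the marker and leaves a scar, consisting of one 34 bp loxP plus any cloning sequence outside the two sites.

That scar matters when the gene must work again. In a short fungal intron it can substantially reduce function even with the splice signals intact, possibly by forming a hairpin. For reversible inactivation, one would therefore insert about 7 bp upstream of the start codon and delete nothing. The evidence for that preference is narrow and results from other labs are mixed, so anyone relying on it should compare their excisants with wild type.

Here, however, the right arm begins after the stop codon. Integration removes all the coding sequence beyond the first intron, and Cre cannot bring it back. This is a permanent deletion, so there is no expression for the scar to spoil. Keep the design and proceed as usual.

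1. Purify a white transformant through single spores, and confirm both integration junctions by PCR.
2. Treat its protoplasts with Cre protein and select on fluorodeoxyuridine, which acts against cells that retain thymidine kinase. Find a suitable dose using the parent and wild type, and include a control without Cre.
3. Genotype survivors with two flanking primers and one cassette primer, placed so that all three alleles are distinguishable. The expected excised length is the wild-type length, minus the deleted segment, plus the scar.
4. Repurify any colony showing both excised and cassette bands, since it probably contains mixed nuclei.
5. Confirm that the chosen isolate has become sensitive to hygromycin.

The finished strain will be white, sensitive to hygromycin and positive only for the excised product.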